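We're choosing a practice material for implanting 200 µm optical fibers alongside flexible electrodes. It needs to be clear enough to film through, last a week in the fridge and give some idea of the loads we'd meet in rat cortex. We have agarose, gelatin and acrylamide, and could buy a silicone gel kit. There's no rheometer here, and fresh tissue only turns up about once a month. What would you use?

I'd use 0.6% agarose in PBS. It's clear enough to film through a centimeter or two, keeps for a week sealed in the fridge, and is the usual stand-in for brain insertion. It gives only rough loads, since it lacks pia and cracks more readily than cortex.

1. Dissolve 0.6 g per 100 mL, replace the water lost in boiling, and pour about 15 mm deep into cuvettes or flat-sided boxes.
2. Refrigerate sealed, then bring to room temperature and wet the surface before use.
3. Insert the fiber and electrode together at your surgical speed, or about 0.1 mm/s, using fresh sites 5 mm apart. Light from the side against a dark background.
4. When tissue arrives, drive the same fiber into it and into 0.4, 0.6 and 0.8% gels, on a milligram balance if you have no force sensor (100 mg is about 1 mN). Keep the concentration that best matches the force after entry, which makes a rheometer unnecessary. Use the tissue's puncture peak to judge buckling risk.

A flat fiber end may form conical cracks and compress the gel ahead, making force climb in a way cortex may not share. Results vary between labs, so check the track on film and repeat the tissue match for each tip shape.

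Polyacrylamide is worth the trouble if you need better clarity or longer storage, but the monomer is neurotoxic. Gelatin shows dimpling well, though it changes with age and melts under warm lamps. I'd skip the silicone, whose tackiness exaggerates drag and pulls flexible electrodes back out.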